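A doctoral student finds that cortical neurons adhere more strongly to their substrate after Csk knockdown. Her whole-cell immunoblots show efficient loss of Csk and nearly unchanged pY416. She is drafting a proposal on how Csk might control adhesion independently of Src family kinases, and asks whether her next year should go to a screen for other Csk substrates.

Question 1. What would an immediate decision to screen get wrong?

It would exclude Src family kinases on a measurement that can miss their activation. Csk restrains them at the plasma membrane, and unchanged kinase deeper in the neuron probably obscures that response in whole-cell samples.

Question 2. What should she measure first?

She should treat intact knockdown and control neurons with cold sulfo-NHS-biotin, quench with glycine, and extract in Triton without SDS, so that kinases remain bound to tagged surface proteins. After saving an input, she should collect those proteins on streptavidin and blot both fractions together. She then divides pull-down pY416 by input pY416 and tests whether the paired knockdown-to-control quotients differ from one.

Question 3. How does the outcome guide her proposal?

More pull-down signal with stable input keeps these kinases in contention, so she should test whether inhibiting them reverses the adhesion before screening. A flat result is less decisive, because the assay misses kinase that dissociates and has not been widely validated. The inhibitor experiment provides an independent check.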